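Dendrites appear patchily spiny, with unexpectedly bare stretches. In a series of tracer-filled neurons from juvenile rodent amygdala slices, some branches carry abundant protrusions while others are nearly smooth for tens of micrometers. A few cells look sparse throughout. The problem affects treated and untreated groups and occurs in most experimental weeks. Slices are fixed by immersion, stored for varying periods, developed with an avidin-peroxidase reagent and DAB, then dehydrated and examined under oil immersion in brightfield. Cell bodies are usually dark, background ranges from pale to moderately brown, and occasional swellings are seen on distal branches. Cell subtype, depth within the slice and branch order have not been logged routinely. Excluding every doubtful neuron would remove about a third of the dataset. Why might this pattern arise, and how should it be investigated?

My best bet is that incomplete filling or staining is hiding thin spines, on top of real differences between cells. A dark soma doesn't guarantee well-labeled dendrites. I'd consider these causes, in order:

- Reagent penetration may be poor, in which case bare stretches will be pale and lie deeper in the slice. Use 0.3 to 0.5% Triton and overnight avidin-peroxidase at 4°C, or resection at 60 to 80 µm.
- Some smoothness is normal. Amygdala interneurons are often aspiny or sparsely spiny, and principal cells have few spines on their proximal dendrites. Classify the cells and compare matched segments.
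- Weak fills fade with distance from the soma, regardless of depth. Allow 15 to 20 minutes of filling and withdraw slowly so that the membrane reseals.
- Injured dendrites bead and lose spines, especially near cut surfaces. Choose cells at least 50 µm deep and fix promptly.
- Brown background obscures thin spines. Quench endogenous peroxidase, try nickel intensification, and standardize development and storage times.

The quickest test uses your existing slides. Have someone blind to treatment score about 20 cells, both good and doubtful, recording each segment's depth, branch order, distance from the soma, shaft darkness and beading. Branches that change depth are especially informative, because spines that reappear as a dendrite approaches either surface implicate penetration. A dark, unbeaded, smooth arbor with a dense local axon suggests an interneuron. Ignore steeply running stretches, where the shaft hides spines.

I wouldn't discard a third of the neurons. Set segment-level criteria that don't depend on spine count, such as a dark, unbeaded shaft lying nearly flat within a fixed distance range. Check that exclusions are similar across groups, account for animal in the analysis, and report results with and without the doubtful material.

If the pattern remains unexplained, process a few new fills with fluorescent streptavidin for confocal imaging. Stretches that stay bare on bright, healthy dendrites are probably real.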